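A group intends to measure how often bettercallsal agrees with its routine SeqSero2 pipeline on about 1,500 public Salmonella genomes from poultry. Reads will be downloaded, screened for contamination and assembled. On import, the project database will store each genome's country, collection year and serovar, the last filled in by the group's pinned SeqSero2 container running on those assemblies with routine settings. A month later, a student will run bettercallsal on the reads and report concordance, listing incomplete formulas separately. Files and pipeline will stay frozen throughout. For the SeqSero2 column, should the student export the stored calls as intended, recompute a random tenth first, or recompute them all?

Recomputing 1,500 assemblies at seconds to a minute each would take up to about a day of processor time, and a tenth would take a few hours at most. The student's time is the scarcer resource, since locating inputs, running the container and reconciling tables costs much the same for 150 genomes as for all of them. That is a modest expense, but I need some way for the new answers to differ from the old ones.

With public genomes, my first worry would be the origin of the serovar field. Submitters' labels can come from agglutination, assorted software or transcription, and errors in just 2% would give 30 mismatches, possibly rivalling the real disagreement between the tools. Here, though, the field is filled by the group's own SeqSero2 container, on its own screened assemblies, with routine settings. The stored value is exactly the output the comparison is meant to evaluate.

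Could it go stale in a month? A new software release or a revised public record might appear in that time, but neither can reach a pinned container and frozen files. Serovar calling on a fixed assembly should be deterministic, so I expect essentially no changed calls. Even if one record were somehow wrong, a random tenth would miss it nine times in ten, and it would shift concordance by less than 0.07 percentage points. For comparison, at an illustrative 95% agreement, the sampling uncertainty is about one point either way.

The larger differences should come from the methods themselves. SeqSero2 sees assemblies while bettercallsal sees reads, so a fragmented antigen locus could leave one with a partial answer where the other names a serovar. That belongs in a comparison against the routine pipeline, and incomplete formulas are already being listed separately. Rerunning the same assemblies would reproduce the same gaps. Mixed samples could also divide the tools, but contamination is screened upstream, and repetition would add nothing to that screen.

The student should export the stored calls as intended, without recomputing any.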